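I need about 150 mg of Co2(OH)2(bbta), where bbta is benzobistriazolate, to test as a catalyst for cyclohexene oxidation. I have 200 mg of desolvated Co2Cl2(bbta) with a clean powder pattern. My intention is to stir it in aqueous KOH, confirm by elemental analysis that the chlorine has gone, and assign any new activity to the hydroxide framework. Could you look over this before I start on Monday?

Replace the KOH with plenty of weak base. Soak your 200 mg in 200 mL of 1 M aqueous ammonia at room temperature for 24 hours, filter, and repeat twice with fresh solution. Then wash with water until the washings are no longer basic.

KOH can generate significant Co(OH)2, probably by pulling cobalt off the linker. That impurity would pass your chlorine test and might contribute activity of its own. Ammonia supplies hydroxide steadily at only millimolar concentration. Experience varies between laboratories, so inspect your product's powder pattern for Co(OH)2 before running any catalysis.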